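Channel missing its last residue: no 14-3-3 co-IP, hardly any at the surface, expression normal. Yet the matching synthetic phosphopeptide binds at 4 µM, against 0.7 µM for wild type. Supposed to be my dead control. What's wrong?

Probably nothing is wrong. The synthetic peptide comes with its phosphate installed, whereas the channel has to be phosphorylated in the cell. Removing the residue after the phosphosite can weaken binding only moderately while also spoiling kinase recognition, and the less protected phosphate may be removed faster.

The two defects multiply. With 14-3-3 in excess at concentration P, occupancy is roughly f × P/(Kd + P), where f is the phosphorylated fraction. Your sixfold loss of affinity could contribute during co-IP washes, but is probably not the whole explanation, since native tails can function with weaker binding. If your tail has an ER retrieval signal, losing both 14-3-3 and the phosphate, which can itself block COPI, would explain normal expression with little at the surface.

Compare wild-type and truncated channels on a Phos-tag gel, with phosphatase-treated and alanine controls. Use a reporter carrying just the tail if the full channel resolves badly, and be wary of phosphospecific antibodies, since the deletion may remove part of the epitope. Follow up reduced phosphorylation with an in vitro kinase assay on both tails, kept short because long incubations hide rate differences. Normal phosphorylation points to affinity or another partner, and crosslinking before lysis may then recover some binding. If a related, functional tail binds no more tightly than your mutant in the same assay, affinity alone isn't the cause.

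You can keep the truncation as a trafficking-defective control, but don't call it binding-dead. For that, mutate the phosphoacceptor to alanine, along with any adjacent serine that could substitute, and use the unphosphorylated peptide in the binding assay. That peptide should be essentially inactive. If it also binds, check for nonspecific binding through the label or surface.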